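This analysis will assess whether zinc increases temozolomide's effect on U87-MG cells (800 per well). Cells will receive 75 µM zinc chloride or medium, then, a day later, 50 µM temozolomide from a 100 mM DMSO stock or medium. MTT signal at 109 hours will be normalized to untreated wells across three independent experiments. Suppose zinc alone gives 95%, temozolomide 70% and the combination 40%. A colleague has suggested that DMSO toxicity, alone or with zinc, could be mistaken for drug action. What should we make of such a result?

The solvent concern can be sized from the dilution. Taking a 100 mM stock to 50 µM is a 2,000-fold dilution, leaving 0.05% DMSO. Effects on the growth of lines such as U87-MG generally become appreciable at roughly 0.5 to 1%, and 0.1% is routinely tolerated for days. To explain these results, 0.05% would have to remove 30% of the signal alone and more than half in the presence of a nearly harmless zinc dose. Neither is plausible, and the membrane permeabilization that might increase zinc entry requires far more DMSO. A matched vehicle would be a tidy addition, but its absence does not undermine this comparison.

A second consideration is that MTT measures reducing activity, which depends on both cell number and metabolism. Zinc can affect mitochondria, but zinc alone leaves 95% of the signal, so a general suppression of the readout is too small to account for the combination. The assay does leave open whether the extra loss reflects death, arrest or lower activity per cell.

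If the two treatments acted independently, the expected signal would be 0.95 × 0.70, or about 67% of untreated. The observed 40% is about 27 percentage points lower. Put another way, temozolomide reduces the signal by 30% without zinc and by about 58% relative to zinc alone.

The result should therefore be read as zinc enhancing temozolomide's effect on U87-MG cells at these doses, beyond what independent action predicts, with DMSO toxicity a very unlikely explanation. A concentration matrix would show how widely the interaction holds, and cell counts or a clonogenic assay would establish whether it translates into fewer surviving cells. Those experiments can include 0.05% DMSO with and without zinc at little cost.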